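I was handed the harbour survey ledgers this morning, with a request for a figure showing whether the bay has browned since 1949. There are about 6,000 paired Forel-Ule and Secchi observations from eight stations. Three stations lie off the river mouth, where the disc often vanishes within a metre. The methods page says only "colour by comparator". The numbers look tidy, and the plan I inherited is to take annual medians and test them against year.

What could that comparator actually show? Forel's vials stop at 11, and Ule's supply 12-21. If the early crews had only Forel's, river water would have received a plausible but low number, and I would mistake a later equipment purchase for browning. Silence in the ledgers settles nothing.

So my first table will count, year by year, readings of 12 or more among samples with Secchi depths of 2 m or less. That cutoff is only a guide, and I will tune it on years that clearly used all the vials. Multiplying those years' share of high classes by each year's number of comparable turbid samples gives me an expected count. Almost none where I expect many means a probable cap, especially if 11s or blanks accumulate.

I will start the trend where high classes appear consistently and drop capped years completely. Keeping just their clear samples would manufacture browning again. Green blooms could mislead me, so I will also compare periods at matching station, season and transparency. I will report how exclusion changes the trend, or switch to Secchi depth if too few years survive.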